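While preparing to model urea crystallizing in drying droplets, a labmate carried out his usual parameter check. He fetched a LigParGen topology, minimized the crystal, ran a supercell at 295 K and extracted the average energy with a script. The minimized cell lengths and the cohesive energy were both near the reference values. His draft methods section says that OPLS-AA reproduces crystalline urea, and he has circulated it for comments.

The draft's claim needs two corrections. First, he has not tested tabulated OPLS-AA. LigParGen's individually calculated charges amount to another model, and for urea they are considerably stronger.

Second, neither number shows that he still has a crystal. This model tends to turn urea into a dense amorphous solid within nanoseconds, probably because of those charges, although that link is not proven. Minimization stops before the rearrangement, and the disordered solid binds strongly enough to give a believable cohesive energy.

He should open the trajectory now. If the molecules have lost their regular orientations and neither move nor turn, he has no polymorph at all, and the energy agreement should be withdrawn. For a fair test, he should run both charge sets in approximately 5 × 5 × 5 cells for a minimum of 10 ns at 295 K and atmospheric pressure, with uncoupled axes.

Whichever model retains the packing must also give reasonable solution density, structure and diffusion up to supersaturation, with the water model unchanged, before he uses it for droplets.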